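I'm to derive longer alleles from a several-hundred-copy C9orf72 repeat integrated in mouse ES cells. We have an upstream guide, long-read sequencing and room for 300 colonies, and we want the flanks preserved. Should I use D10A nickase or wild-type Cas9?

This job depends on what repair does with a lesion, and that can vary from one motif to another. At the FXN and TCF4 triplets, nicks can inexplicably yield nothing. For FXN I'd use one adjacent wild-type cut, expecting mostly unchanged tracts and gains of 100–240 copies in about 3% of clones.

But the trap requires carrying the nicking method to a different repeat, and mine is the very hexanucleotide where it works, in the same cell type. At around 100 copies, nicking gives about five expansions per contraction, whereas cutting often causes contractions and deletions, though the balance may differ for my longer tract.

I'll use the nickase with our upstream guide, pick colonies and size them against the parent. Labs report mixed results with induced expansion, and that routine sizing will check my yield.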